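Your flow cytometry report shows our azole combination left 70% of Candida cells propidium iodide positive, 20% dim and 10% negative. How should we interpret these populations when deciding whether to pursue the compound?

Treat this as encouraging evidence of membrane damage that justifies a viable count experiment, but do not advance the compound as fungicidal on this result alone.

The 70% that are brightly positive have lost membrane integrity and are probably mostly dead. The negative 10% have intact membranes, but could be growing, arrested or already unable to divide. The dim 20% should be reported separately as indeterminate. They may be dying, but azole-stressed cells can admit some dye and recover, and enlarged cells, autofluorescence or clumps of live and dead cells can also complicate the gates.

Even if every dim cell is dead, 90% is only about one log of killing, whereas the usual fungicidal threshold is 99.9% from the starting inoculum. Percentages also miss lysed cells and any growth during treatment, so the true reduction could be larger or smaller.

The deciding experiment is to compare vehicle, azole alone, compound alone and the combination at 0, 24, 48 and 72 hours in three independent cultures. The last sample matters because survivors of some azole combinations regrow after strong early killing. Wash the samples, disperse clumps, and split each between colony counts and flow cytometry. Include heat-killed cells to position the positive gate and treated, unstained cells to check background fluorescence. If a sorter is available, plating a few hundred single events from each gate directly tests which populations recover.

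I would pursue the compound if, at 72 hours, the combination gives at least two logs fewer colonies than the better single agent at concentrations mammalian cells tolerate, especially if counts are three logs below the inoculum. A smaller, reproducible effect may still be valuable if it restores activity against resistant isolates. If the compound alone produces similar staining, check haemolysis and cytotoxicity early, because it may simply be a nonspecific membrane disruptor.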